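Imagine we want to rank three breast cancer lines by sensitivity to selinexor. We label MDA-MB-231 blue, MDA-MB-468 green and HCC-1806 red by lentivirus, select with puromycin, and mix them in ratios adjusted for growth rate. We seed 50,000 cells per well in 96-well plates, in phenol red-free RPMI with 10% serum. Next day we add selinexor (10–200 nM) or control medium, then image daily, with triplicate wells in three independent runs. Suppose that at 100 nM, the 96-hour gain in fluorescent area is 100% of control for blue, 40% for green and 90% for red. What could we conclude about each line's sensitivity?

Area-based growth assays were developed for sparse monolayers, where each new cell covers fresh plastic and no cell's expansion depends on its neighbours. Your cultures probably lack that property. A well has about 0.32 cm², so 50,000 cells is roughly 150,000 per cm². At a rough 500 µm² per spread cell, they would cover about three quarters of the surface before dividing. Controls will be confluent around dosing or soon afterwards, leaving little room for the several doublings expected over 96 hours.

Area gain then largely measures competition for space. If selinexor holds back green, blue and red can take the space it would have occupied, offsetting their own inhibition. A line whose division rate was halved could also still fill its small share of free surface and score 100%. These effects are easily large enough to conceal real sensitivity or reverse a ten-point difference.

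The fluorescent labels might alter growth too, but that is usually modest and largely cancels because each line is compared with its own labelled control. Crowding does not cancel, because the drug changes the competition.

You can conclude that MDA-MB-468 fares worst in this crowded mixture at 100 nM, making it the likeliest to be most sensitive. You cannot call MDA-MB-231 or HCC-1806 resistant, rank those two, or treat 40% as green's intrinsic response. Repeat at roughly 2,000–4,000 total cells per well, confirm that controls remain subconfluent through 96 hours, and compare growth-rate-corrected dose responses, ideally using cell counts with monocultures alongside.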